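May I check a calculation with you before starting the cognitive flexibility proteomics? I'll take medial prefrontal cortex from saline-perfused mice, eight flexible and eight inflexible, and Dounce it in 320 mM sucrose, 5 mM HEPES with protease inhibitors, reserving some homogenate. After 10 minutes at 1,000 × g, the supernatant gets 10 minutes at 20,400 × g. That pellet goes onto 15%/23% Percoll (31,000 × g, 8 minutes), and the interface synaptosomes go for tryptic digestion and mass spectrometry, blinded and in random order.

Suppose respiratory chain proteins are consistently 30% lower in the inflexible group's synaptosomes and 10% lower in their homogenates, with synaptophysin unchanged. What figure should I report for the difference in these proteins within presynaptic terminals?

Your respiratory proteins start in the mitochondria of terminals, dendrites, cell bodies and glia. Homogenisation frees many of these, and the 20,400 × g spin pellets them alongside synaptosomes. Percoll removes many free mitochondria, but the 15%/23% interface retains some, together with resealed glial and postsynaptic material. After digestion, their peptides are indistinguishable from presynaptic ones.

That could shift the number appreciably. For illustration, if unchanged contaminants supplied a quarter of the flexible group's respiratory signal, your 30% would mean 40% in terminals. Conversely, lower contaminant recovery in inflexible mice would exaggerate the deficit. Unchanged synaptophysin cannot distinguish these, because it tracks vesicles.

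You also leave terminals behind. Some go with the first pellet, and lighter ones stay above the 15% layer. Because mitochondria contribute to density, your interface favours terminals containing them. Terminals that lose mitochondria may leave the sampled band, taking their synaptophysin with them and masking part of the loss.

The homogenate cannot supply a correction. A 30% presynaptic fall explains 10% overall if terminals hold a third of these proteins and nothing else changes, but you have measured neither condition.

Report 30% lower in the synaptosome-enriched fraction and 10% lower in homogenate. This suggests a preferential synaptic deficit, but does not determine its size within terminals. For that, measure respiratory subunits within identified boutons in tissue sections, ideally by immunoelectron microscopy. Also keep the other gradient fractions and the pellets to check whether the missing protein has simply moved.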